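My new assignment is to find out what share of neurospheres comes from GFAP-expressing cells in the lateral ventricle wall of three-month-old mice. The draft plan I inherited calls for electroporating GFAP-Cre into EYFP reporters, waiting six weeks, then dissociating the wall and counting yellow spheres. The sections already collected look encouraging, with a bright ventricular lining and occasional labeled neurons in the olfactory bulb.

This plan would probably report zero because of its delivery route. Adult ventricular electroporation mainly labels the ependymal layer and essentially misses sphere founders, despite the GFAP promoter or a two-month wait. Those olfactory neurons cannot reassure me, since the labeled population makes a few neurons yet forms only short-lived clusters of 5-10 cells in culture. I will give tamoxifen to GFAP-CreERT2 reporters instead, accepting some deeper astrocyte labeling. I will count only spheres above a preset size and confirm that they passage. The evidence is modest, so I will first pilot three mice per route.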